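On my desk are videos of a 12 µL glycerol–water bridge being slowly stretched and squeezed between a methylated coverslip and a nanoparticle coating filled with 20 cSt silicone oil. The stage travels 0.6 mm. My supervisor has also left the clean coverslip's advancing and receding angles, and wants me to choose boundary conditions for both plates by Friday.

I can't assume those clean angles survive, or that oil makes the coverslip slippery. Oil carried along the bridge can form a pinning ridge there, roughly doubling the angle range and erasing the plateaus. I'll track radius and angle at each end separately. If the infused end slides while the coverslip's radius holds and its angle keeps changing, I'll use that measured angle–height loop as my boundary condition. The ridge itself may be invisible and the evidence for it is indirect, so I'll also check whether oil contact widens a sessile drop's angle range.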